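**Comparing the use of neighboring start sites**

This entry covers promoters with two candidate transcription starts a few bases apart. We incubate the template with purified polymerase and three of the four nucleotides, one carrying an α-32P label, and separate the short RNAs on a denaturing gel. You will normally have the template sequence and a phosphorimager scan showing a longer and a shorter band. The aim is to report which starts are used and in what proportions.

Treat the longer band as an upper limit on upstream initiation until you identify its 5′ end. Contaminated stocks or misincorporation can let downstream RNA pass the first stop and end at the next, sometimes at exactly the upstream length. This can account for the whole band, however sharp it looks.

1. **Tabulate the possible lengths.** Calculate p − s for each start s and the first few positions p needing the absent nucleotide. Products coincide when two stops have the same spacing as two starts. If none coincide and the gel resolves them, assign starts by length.

2. **Run a four-nucleotide reaction alongside.** Short bands unchanged by omission are probably abortive. Omission products longer than every first-stop length show leakage, but their absence does not rule it out.

3. **Label separate reactions with each start's γ-32P nucleotide.** This is the decisive step, because only 5′ ends retain that phosphate. Downstream label in the longer band shows read-through, whereas upstream label there still allows a mixture. Avoid phosphatase, which removes the label, and include inactive polymerase to check for kinase labeling. If both starts use the same nucleotide, map longer transcripts by primer extension.

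4. **Return the read-through to its own start.** Take r as the long/short signal ratio with the downstream γ label. From a body-labeled reaction under identical conditions, take L as the long signal and S as the short signal per labeled phosphate. Calculate downstream RNA as D = S(1 + r) and upstream RNA as U = (L − rSn)/m. Here n and m count labeled phosphates in the read-through and upstream products.

5. **Report U/(U + D) as the upstream share.** This assumes similar turnover and negligible further leakage. Without 5′-end evidence, give a range from zero to the apparent share.

6. **Try purer nucleotides and shorter incubations.** A shrinking long-band share supports read-through. No general leak rate is established, so measure your own.

7. **Read a blank γ lane cautiously.** A start may require cellular factors, or so much initiating nucleotide that the tracer becomes undetectable.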